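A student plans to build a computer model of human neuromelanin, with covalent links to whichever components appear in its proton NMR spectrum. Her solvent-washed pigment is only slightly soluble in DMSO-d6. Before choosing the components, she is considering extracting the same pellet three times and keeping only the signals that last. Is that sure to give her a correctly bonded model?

**What would most people try first, and what goes wrong?** They would include every first-extract peak absent from the solvent blank. Even after washing, some can vanish on re-extraction, so separate compounds could get built into the model.

**Will three extractions guarantee the right bonds?** No. They distinguish removable from persistent signals, but persistence does not demonstrate covalent attachment, just as removal does not demonstrate foreign origin.

**What should she do?** She should run all three with fresh solvent, compare identically acquired spectra, leave removable components unbonded, and mark links to persistent ones as assumptions.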